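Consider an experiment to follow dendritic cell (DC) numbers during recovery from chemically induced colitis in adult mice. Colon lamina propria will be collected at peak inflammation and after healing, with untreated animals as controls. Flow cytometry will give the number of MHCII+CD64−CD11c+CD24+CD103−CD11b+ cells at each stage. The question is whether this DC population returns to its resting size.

The untreated colon baseline is already a mixture. Besides conventional CD14− DCs, this gate holds CD14+CD26+ DCs and CD14+CD26− macrophages. Excluding CD64 keeps those macrophages, while excluding CD14 loses those DCs. Whether inflamed colon behaves similarly is not established.

Stain CD14 and CD26 together in a few samples per stage, with a CD26 isotype control, and inspect the gate before any CD14 exclusion. Where CD14+ cells are negligible and conventional macrophages stain well for CD14, keep the gate. Everywhere else, count the three populations separately and compare each with its baseline.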